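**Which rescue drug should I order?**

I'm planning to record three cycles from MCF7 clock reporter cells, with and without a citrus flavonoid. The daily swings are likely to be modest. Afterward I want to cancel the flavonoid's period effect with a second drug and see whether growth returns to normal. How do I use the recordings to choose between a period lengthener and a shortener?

**Best answer:** Your rescue depends on a sign that one estimator may not settle. In MCF7 Bmal1:luc cells, 50 μM nobiletin can look like a shortener by rising crossings and a lengthener by falling crossings. If your flavonoid behaves similarly, you could justify either purchase.

Check rhythmicity first, with an FFT-based test at p < 0.05 after exponential de-trending. Separately, subtract a 24-hour moving average from the raw recordings and smooth across 3 hours. Fit a damped cosine, and also find the mean interval for each of four markers: peaks, troughs and mean-crossings in each direction. Compare flavonoid with vehicle on all five, using 10,000 permutations and Bonferroni correction. Don't average them, as that hides disagreement.

Order the opposing drug if both groups cycle reliably and several estimates significantly agree, with no significant contradiction. If significant estimates conflict, repeat using only rhythmic traces. Watch signs and sizes, because losing wells can itself remove significance. Agreement at that stage is only provisional. If the conflict survives, hold the order and record with another reporter.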